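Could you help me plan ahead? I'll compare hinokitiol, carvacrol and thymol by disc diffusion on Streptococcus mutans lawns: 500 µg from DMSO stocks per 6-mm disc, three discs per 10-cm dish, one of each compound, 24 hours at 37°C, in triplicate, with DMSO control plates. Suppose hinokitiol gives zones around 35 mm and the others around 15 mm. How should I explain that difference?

A zone edge marks where enough compound arrived to stop growth before the lawn became established, so its position depends on both potency and delivery. The doses are comparable, about 3.0 µmol of hinokitiol and 3.3 µmol of each phenol, and such similarly sized molecules should have similar diffusion coefficients in water.

Delivery can still differ. Carvacrol and thymol are hydrophobic and volatile, so some may remain in the paper or evaporate. Hinokitiol also sublimes, and its vapour can redissolve in the surrounding agar. Because diffusion in air is roughly ten thousand times faster than in water, even modest volatility can move material appreciably. This matters most for a compound active at low concentrations, and could widen the hinokitiol zone while mainly draining the phenol discs.

Shared headspace also allows each compound to affect its neighbours, which separate DMSO plates would not reveal. However, both phenols spread completely through 25 ml of agar would total only about 40 µg/ml, against typical inhibitory concentrations of roughly a few hundred. Some interaction is possible, but it is unlikely to create a 20 mm gap.

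For scale, in agar 4 mm deep, the two zones enclose roughly 3.8 and 0.7 ml, giving at most about 130 and 700 µg/ml on average. These figures fit hinokitiol acting at severalfold lower concentrations, plausibly through metal chelation, whereas the phenols must accumulate enough to disrupt membranes.

The likeliest explanation is therefore greater growth-inhibitory potency of hinokitiol, combined with differences in evaporation and vapour transport. The diameters cannot separate these contributions, and do not mean that it is 2.3 times as potent or kills better. Sealed broth MICs would establish potency, while one compound per sealed dish, with additional dishes carrying the disc inside the lid, would test for neighbour effects and vapour activity.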